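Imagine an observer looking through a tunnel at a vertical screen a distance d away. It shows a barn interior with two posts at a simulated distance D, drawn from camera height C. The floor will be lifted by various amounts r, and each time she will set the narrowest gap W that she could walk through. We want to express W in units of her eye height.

Perspective draws a height Y at the posts as Yd/D on screen. The vanishing point thus lies (C − r)d/D above their feet, and C − r is her experienced eye height if she sees eye level there. Yet in such viewing, perceived eye level can fall well elsewhere, and it rises with r.

So have her mark it repeatedly with a horizontal line, at mean screen height h above the posts' current feet. Inverting the projection gives H = hD/d. Repeat for every observer, scene and r, and report both W/H and W/(C − r).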